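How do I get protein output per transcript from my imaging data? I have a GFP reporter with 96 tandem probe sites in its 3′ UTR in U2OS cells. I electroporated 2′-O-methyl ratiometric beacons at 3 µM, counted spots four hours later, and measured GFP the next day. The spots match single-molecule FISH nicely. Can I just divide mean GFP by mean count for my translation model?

Check your dose first. In some lines, these beacons raise target mRNA and protein from roughly 1.6 µM, so both terms could be inflated. FISH would still agree, since it counts the same RNA.

Titrate 0.05-5 µM and find where the fraction of FISH spots detected levels off, probably around 0.4-0.8 µM. Separately, compare quantitative RT-PCR and GFP flow cytometry against cells electroporated without probe, at four and 24 hours. These thresholds have limited support, so trust your own controls. Remeasure at the lowest plateau dose that changes neither readout, then divide.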